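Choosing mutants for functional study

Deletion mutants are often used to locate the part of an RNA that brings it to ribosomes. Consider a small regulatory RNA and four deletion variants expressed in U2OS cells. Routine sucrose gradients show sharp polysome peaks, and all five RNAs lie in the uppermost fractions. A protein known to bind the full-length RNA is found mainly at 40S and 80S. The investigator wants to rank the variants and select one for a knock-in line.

The full-length RNA is in a different place from its own binding protein. This suggests dissociation after lysis, which would make binding and nonbinding variants look alike. Ranking requires conditions that retain the intact RNA, and these can involve about 2% formaldehyde, well beyond customary mild fixation.

Because that figure has a narrow experimental basis, calibrate with the full-length RNA at 0, 0.5, 1, 2 and 3%. Define retention as signal at 40S and heavier divided by total signal. Adopt the dose where retention levels off, or the strongest compatible with efficient lysis. Peak broadening alone is no reason to retreat.

For each condition, expose two 15 cm dishes at 80% confluence to 100 µg/mL cycloheximide for 5 minutes, maintaining it afterwards. Rock in serum-free medium containing methanol-free formaldehyde for 10 minutes at room temperature. Quench with 100 mM glycine, then promptly harvest and wash in cold PBS.

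Take up the cells in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂, 1.5 mM KCl, DTT and inhibitors, adding 0.5% each of Triton X-100 and deoxycholate. Break them on ice with five 10-second microtip sonication pulses near 30% output, which leaves fixed polysomes detectable. Microcentrifuge cold for 10 minutes, filter at 0.45 µm and sediment through 10–50% sucrose.

To recover RNA, supplement 400 µL portions with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. Shake for one hour each at 42°C and 55°C before purification. Protein aliquots need 15 minutes at 95°C.

Locate subunits by rRNA, and verify that the partner now follows the RNA, eIF3 remains concentrated at 40S and an unrelated RNA stays light. Then rank all variants at the same dose, treating retention as relative comigration. Before making the knock-in, confirm the difference by blotting unfixed aptamer pulldowns for ribosomal proteins, including an aptamer-only control.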